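A tiny microphone in an elderly mouse's ear can pick up nearly youthful emissions at frequencies where many of the responsible hair cells have died. Nobody is sure why, though the survivors may be enough. Only counting cells reveals the loss.

Biochemists meet something similar when testing a protein's attachment to membrane rafts. In cold detergent even a weak attachment holds, so weakened and normal samples look alike until they are warmed partway. Both tests can be passed with far less than the normal endowment.

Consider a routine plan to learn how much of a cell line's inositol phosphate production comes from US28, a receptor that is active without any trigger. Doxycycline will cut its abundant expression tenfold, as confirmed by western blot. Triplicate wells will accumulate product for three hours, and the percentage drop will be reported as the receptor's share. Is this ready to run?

The plan equates a partial removal with a complete one, and where a small supply sustains a large output, that understates the contribution. The remaining receptor resembles the surviving hair cells or the weak attachment that still holds. Its output would be credited to something else. Here, however, an intermediate condition cannot answer the question, which requires a true zero.

US28 signals as though it had a large reserve even without ligand, probably because a little saturates the machinery downstream. Losing over 90% of it leaves roughly half the signal. More doxycycline is no guarantee, since receptor too sparse to blot can signal strongly. Add matched cells lacking the gene, normalise all counts to total incorporated label, and calculate the share from the difference between untreated and receptor-free cells.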